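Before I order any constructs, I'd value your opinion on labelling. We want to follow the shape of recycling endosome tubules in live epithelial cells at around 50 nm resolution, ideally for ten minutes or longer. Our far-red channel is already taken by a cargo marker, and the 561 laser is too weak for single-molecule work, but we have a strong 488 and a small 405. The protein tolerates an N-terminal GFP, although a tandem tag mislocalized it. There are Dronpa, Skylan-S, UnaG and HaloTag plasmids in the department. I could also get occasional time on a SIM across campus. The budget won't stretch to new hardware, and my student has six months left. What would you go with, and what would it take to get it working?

I'd use UnaG with an oxygen scavenger, which gives more photons per blink and can protect cells enough for ten-minute recordings. Tubule movement may still prevent 50 nm, so keep your GFP fusion on the SIM as a fallback, accepting 100 to 120 nm.

1. Clone a single N-terminal UnaG, which is smaller than GFP and needs only 488, and check its localization against transferrin.
2. Use serum-free, phenol-red-free DMEM with 2% glucose and 75 mM HEPES (pH 8), freshly adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 to 1 µM bilirubin. Start with 300 W/cm² and 10 ms frames, lowering bilirubin if spots overlap.
3. Record bursts of a few seconds, imaging cargo first, then extend while checking that trafficking continues, since your cells may not tolerate the light or low oxygen.
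4. If live images remain blurred after six weeks, use fixed cells.

Skylan-S with SOFI is the gentler in-house alternative, at around 100 to 150 nm. Dronpa is dimmer, and HaloTag's best dyes need your unavailable channels.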